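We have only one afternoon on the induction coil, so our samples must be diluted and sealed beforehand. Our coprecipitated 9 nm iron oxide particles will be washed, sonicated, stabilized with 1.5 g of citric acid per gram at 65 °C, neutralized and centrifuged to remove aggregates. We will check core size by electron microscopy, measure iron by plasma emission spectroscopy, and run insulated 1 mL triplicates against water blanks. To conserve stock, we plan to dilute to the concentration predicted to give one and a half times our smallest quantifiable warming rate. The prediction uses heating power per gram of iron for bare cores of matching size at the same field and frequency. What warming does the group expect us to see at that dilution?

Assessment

A target of one and a half times the quantification limit fails if the particles deliver less than two thirds of the assumed power. Measurement errors are unlikely to consume that margin, since insulation limits heat loss, water blanks capture warming from the coil, and a dilute suspension has essentially the heat capacity of water.

The coating could slow particle rotation, but that matters only if rotation produces the heat. With a typical anisotropy of 20 kJ per cubic meter, a 9 nm core has a reversal barrier about twice the thermal energy. Its moment therefore flips internally within nanoseconds, far faster than the particle turns, so added drag is unimportant.

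That speed has another consequence. Heating peaks when relaxation takes around half a microsecond at typical coil frequencies, so isolated 9 nm cores heat poorly. Much of the output of a bare preparation can come from its largest cores and magnetically coupled clusters. Citrate disperses clusters, and centrifugation removes the remainder along with many large cores. Coupling can help or hinder heating, but for cores this small, losing it probably lowers the power even at matching mean size.

The chemistry points the same way. Each gram of oxide contains about 13 millimoles of iron and meets about 8 millimoles of citric acid, far more than a monolayer requires. Warm citric acid chelates iron and etches the surface, potentially reducing the magnetic moment, on which heating depends steeply. Microscopy would catch substantial shrinkage but miss a magnetically disordered shell, while emission spectroscopy would count any dissolved iron left in the supernatant as though it produced heat.

The warming will therefore probably fall below the prediction, with a substantial risk of being too small to quantify. The direction is fairly likely, although the size of the shortfall is uncertain. The triplicates should be sealed at several times the planned concentration, or undiluted if stock allows, because weak samples cannot be rescued that afternoon.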